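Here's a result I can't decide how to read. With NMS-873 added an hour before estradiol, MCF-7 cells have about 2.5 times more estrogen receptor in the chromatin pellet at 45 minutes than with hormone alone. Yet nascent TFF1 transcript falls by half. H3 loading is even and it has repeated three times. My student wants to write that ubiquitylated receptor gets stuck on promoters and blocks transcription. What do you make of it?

Your student's model is plausible, but the data show only that NMS-873 increases receptor in the pellet and reduces TFF1 transcription. That fits a need for p97 in receptor turnover, without establishing that the receptor is ubiquitylated, sits at promoters or causes the block. The retained receptor could even carry less ubiquitin, because an hour of p97 inhibition beforehand can suppress stimulus-induced ubiquitylation, probably by depleting free ubiquitin. This varies between systems, so check it for ER.

The main alternative is that the pellet contains aggregated or otherwise insoluble receptor, which even H3 loading cannot exclude. Transcription could also fall independently, since p97 handles other chromatin proteins, including RNA polymerase II, and NMS-873 also inhibits mitochondrial respiration.

I would first do ER ChIP-qPCR at TFF1 and GREB1, plus a negative region, with vehicle, estradiol, inhibitor and both. Measure nascent GREB1 and two estrogen-independent genes alongside. Higher occupancy with selective loss of estrogen responses supports the model, while unchanged or lower occupancy suggests the extra receptor is elsewhere. Benzonase release from the pellet is a quick supporting check for chromatin association.

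In the same four conditions, blot for ubiquitin after a denaturing ER immunoprecipitation from chromatin prepared with NEM, normalizing to recovered ER. Blot whole-cell lysates for free ubiquitin too, since a fall in both would suggest depletion. If the ChIP supports the model, repeat with CB-5083 at about 1 µM, though it may also deplete ubiquitin. Calling the receptor stuck would take a residence measurement, such as FRAP or ChIP after hormone washout.

For now, I would write, "NMS-873 increased ERα in the chromatin-enriched fraction and reduced nascent TFF1 transcription, consistent with a direct or indirect role for p97 in productive receptor turnover."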